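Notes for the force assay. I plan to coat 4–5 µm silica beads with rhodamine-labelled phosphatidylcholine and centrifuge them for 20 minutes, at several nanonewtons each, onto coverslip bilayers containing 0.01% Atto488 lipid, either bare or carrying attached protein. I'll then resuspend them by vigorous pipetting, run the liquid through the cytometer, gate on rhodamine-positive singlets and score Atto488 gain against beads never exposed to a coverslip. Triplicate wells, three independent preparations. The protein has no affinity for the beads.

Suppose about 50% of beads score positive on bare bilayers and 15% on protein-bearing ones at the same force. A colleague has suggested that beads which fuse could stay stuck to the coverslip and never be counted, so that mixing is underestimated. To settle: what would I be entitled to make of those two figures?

The cytometer reports Atto488 carried by a recovered bead, so the first question is whether that could arrive without membrane merger. Roughly, a bead has 60 µm² of surface and 90 million outer-leaflet lipids, so equilibrating that leaflet would bring in about 9,000 dyes. A torn-off contact patch of up to 1 µm² would bring a few hundred at most, and spontaneous phospholipid transfer is slow. Without merger, beads should therefore stay near background. A clearly shifted population supports lipid mixing, although hemifusion suffices to produce it.

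Retention of fused beads is possible, but a narrow lipid connection should yield at tens to hundreds of piconewtons, while vigorous pipetting can plausibly apply drag approaching a nanonewton. The protein offers no additional anchor. Moreover, losing the same fraction of fused beads from both surfaces would lower both percentages while preserving their order. To turn a true 50% into 15%, the protein-bearing surface would have to retain over 80% of its fused beads while the bare one released them all. Nothing here favours that, and preferential sticking to bare bilayers would mean that the real contrast is larger.

Mixing also lets rhodamine escape into the coverslip bilayer, which could push beads out of the gate. Hemifusion would remove only about half, leaving them readily detectable, although full merger could remove more. Looking for rhodamine-dim events among scatter-gated beads would reveal any such loss in the same data.

The figures support the conclusion that attached protein substantially hinders force-driven lipid mixing, with about threefold fewer positive beads at this force and contact time. They should be reported as fractions of recovered, gated beads, and they do not establish fusion pore formation. Sticking might make them somewhat low, which imaging the rinsed coverslips would show, but it is unlikely to explain the difference.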